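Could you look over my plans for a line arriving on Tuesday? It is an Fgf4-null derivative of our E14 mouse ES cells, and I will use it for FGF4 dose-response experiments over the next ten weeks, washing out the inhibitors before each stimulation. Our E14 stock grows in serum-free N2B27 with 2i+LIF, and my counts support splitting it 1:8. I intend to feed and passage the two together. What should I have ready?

Have fibronectin-coated dishes and fetal bovine serum ready. Ten weeks in your E14 medium could leave you very short of mutants, because Fgf4-null cells can divide much more slowly in long-term serum-free 2i+LIF, despite MEK being inhibited in both lines. Repeated 1:8 splits would then progressively thin them out.

From Tuesday, maintain them with 10% serum plus your normal 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Freeze some early. Count what you plate and recover, and match the dilution to that increase, so sixfold growth permits at most 1:6. Do not rely on your recombinant FGF4 as a replacement for serum, since growth rescue under MEK inhibition still needs testing.

Take assay cells out of serum a full day or more before stimulation, or its signals may blur your dose response. Any E14 cells used for direct comparison should ideally share that history.

This precaution rests on experience in only one background. Follow both lines' cumulative doublings across the ten weeks to see how yours behave.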